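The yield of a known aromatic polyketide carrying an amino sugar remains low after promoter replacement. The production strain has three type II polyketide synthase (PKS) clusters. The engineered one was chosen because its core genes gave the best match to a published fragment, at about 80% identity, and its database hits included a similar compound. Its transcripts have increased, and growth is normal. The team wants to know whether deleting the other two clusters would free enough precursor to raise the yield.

Postpone the deletions, because one could remove the real producer. Moderate similarity among core genes mainly reflects shared ancestry. The correct cluster may score lower throughout and show no database link to a similar compound. Establish the source before engineering further.

1. List the enzymes needed to make and attach the amino sugar, along with those for any other distinctive features. Search the entire genome by tblastn with characterized examples. Look for complete genes grouped near a glycosyltransferase, and discount isolated weak hits.

2. Make the cluster containing those genes and a complete minimal PKS your provisional source for the entire molecule, whatever its rank. This is the decision that matters most. It is tempting to suppose that the engineered cluster builds the backbone while another adds the sugar, but that needs a missing function or experimental support. If the candidates share the tailoring genes, treat the source as unresolved.

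3. Measure transcripts or proteins from all three clusters under producing and nonproducing conditions. If expression is too low, overexpress SARP family activators in several media, with empty-vector controls.

4. Disrupt the ketosynthase or chain length factor in the cluster that follows production. Require both loss of the compound and recovery on complementation.

5. Express that whole cluster in another host, with and without an activator, to test sufficiency. Failure to produce does not by itself implicate a second cluster.

6. In each assay, also monitor the parent mass plus 163.03 Da and plus 161.01 Da. These correspond to mycothiol-derived N-acetylcysteine adducts and their oxidized forms, which can hide some of the output. Leave this modification out of step 1, since its genes may lie elsewhere.

Support for using tailoring genes this way is thin, and findings vary between groups, so verify the assignment in your strain with step 4. Then direct the promoter work at the confirmed cluster and reconsider deleting the others.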